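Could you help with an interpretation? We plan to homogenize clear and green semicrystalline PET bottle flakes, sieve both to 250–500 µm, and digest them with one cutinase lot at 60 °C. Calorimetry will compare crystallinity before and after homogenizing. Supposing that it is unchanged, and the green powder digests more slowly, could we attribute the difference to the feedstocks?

Particle size is the obvious objection, but your shared sieve cut largely answers it.

You are also relying on one number to show that processing changed nothing, and materials can change in ways that one number misses. Grinding amorphous PET can turn its mobile amorphous fraction rigid, probably through frictional heat, slowing digestion without raising crystallinity. For those samples, the height of the heat-capacity step at the glass transition must be compared too.

That problem concerns largely mobile starting material, however. Your flakes are already semicrystalline, and their fractions change little on homogenization. Run the crystallinity comparison as planned, and read a reproducible gap as a difference between the feedstocks, though not necessarily one caused by the colourant.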